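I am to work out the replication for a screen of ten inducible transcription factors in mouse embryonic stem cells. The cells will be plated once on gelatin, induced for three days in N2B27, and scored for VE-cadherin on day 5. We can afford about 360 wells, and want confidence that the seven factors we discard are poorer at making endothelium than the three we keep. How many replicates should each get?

Before calculating anything, I should ask what the replicates would sample. They would all share one medium and one handling history. Repetition shrinks random error, but any handicap that a common procedure imposes on a particular candidate returns intact every time.

Unbroken culture in N2B27 might be such a handicap. In human cells, a day 2 passage can raise SOX17's score roughly tenfold, and ETV2 can convert three times as many cells in plain DMEM/F12 as in LaSR basal. With no known mechanism, I can only suspect something comparable in mouse. If it occurs, I would have narrow error bars around the wrong top three.

The wells are better spent testing medium and replating before we rank. I will use N2B27, LaSR basal and plain DMEM/F12, checking survival in each, with cells either undisturbed or replated on day 2. As a first guess I will copy the human procedure: Accutase, about 18,000 cells/cm², laminin-511 fragment, 5 µM Y-27632 and continued doxycycline. Ten factors in six conditions, each with an uninduced partner, make 120 cultures. That allows three independent runs, and a factor that does well in any condition stays under consideration.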